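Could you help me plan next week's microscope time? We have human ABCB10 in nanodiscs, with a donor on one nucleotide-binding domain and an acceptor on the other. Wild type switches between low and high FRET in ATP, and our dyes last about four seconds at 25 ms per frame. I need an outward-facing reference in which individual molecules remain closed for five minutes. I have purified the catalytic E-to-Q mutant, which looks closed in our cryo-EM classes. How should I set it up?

Bring wild type too, because you need to test two traps. Your classes show how many molecules are closed, but not for how long. E-to-Q can hold TmrAB shut for tens of minutes, yet adds essentially nothing to bovine MRP1's half-minute closure. Vanadate is also unreliable, and there is little evidence for ranking their lifetimes.

1. Prepare mutant, wild type plus 1 mM orthovanadate, and untreated wild type. Give each 5 mM Mg-ATP and saturating substrate, including during imaging.
2. Preincubate for 10 to 20 minutes. That timing is untested, so check fresh fields until the high-FRET fraction levels off, and record that occupancy.
3. Try 300 ms frames at lower power, since four-second traces can make cycling molecules look locked. Verifying five minutes will take still less exposure, and you may miss brief openings.
4. Report molecules that never close and leave them out of the kinetics.
5. Measure bleaching from irreversible signal loss, then calculate 1/τ_closed = 1/τ_observed − k_bleach.
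6. Choose a well-populated trap that clearly outlasts untreated wild type. For half the molecules to last five minutes, τ_closed must exceed about 430 seconds. If neither qualifies, work with closed segments, censoring at opening.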